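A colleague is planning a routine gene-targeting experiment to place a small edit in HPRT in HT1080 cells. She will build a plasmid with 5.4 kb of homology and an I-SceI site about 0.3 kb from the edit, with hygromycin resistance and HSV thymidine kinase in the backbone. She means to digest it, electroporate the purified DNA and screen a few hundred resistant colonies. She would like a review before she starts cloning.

Keep the donor circular and let I-SceI cut it inside the cells. Free ends promote recombination, so digesting first seems sensible, but in this system it gives only about a third as many resistant colonies per viable cell. Fewer of those are targeted, sometimes none. Faster degradation or poorer nuclear entry of linear DNA might explain this, though neither is proven. Simply skipping the digest is not enough, since supplying the enzyme in the cell raises targeting by circular donor about tenfold.

The revised procedure is as follows.

1. Move the site to between roughly 0.5 and 1.2 kb from the edit. At 0.3 to 0.55 kb, expect just a fifth to a third of targeted clones to carry the change. Around two thirds carry it at 1.2 kb, but targeting is less frequent there than at 0.55 kb, so the longer spacing need not give more edited clones.
2. Electroporate the cells in 0.8 mL with 10 micrograms of undigested donor and 12.6 to 13.3 micrograms of a plasmid making nuclear-localized I-SceI. The enzyme can also be supplied as 1 to 5 micrograms of mRNA.
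3. Select in hygromycin and prepare to screen many thousands of colonies. Something like one in a thousand will be targeted, so a few hundred would probably contain none even with the better delivery.
4. Test candidates by PCR across both junctions and confirm that the unmodified locus is gone, as it should be for this single-copy gene. Sequence the edit in each one.
5. Correct clones will contain the whole plasmid between duplicated stretches of homology. If she needs the backbone removed, she should counterselect with ganciclovir and retest the survivors, because most will have either kept the backbone or lost the edit.

She should go ahead with the site moved, the screen enlarged and the digest replaced by I-SceI expression in the cells.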